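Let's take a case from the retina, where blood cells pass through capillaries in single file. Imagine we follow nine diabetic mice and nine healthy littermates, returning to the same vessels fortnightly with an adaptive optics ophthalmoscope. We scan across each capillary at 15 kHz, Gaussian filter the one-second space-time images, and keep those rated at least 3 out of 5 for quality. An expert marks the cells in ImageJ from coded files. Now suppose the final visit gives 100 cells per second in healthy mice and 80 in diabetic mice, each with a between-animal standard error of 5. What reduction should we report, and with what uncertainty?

We should report a reduction of 20 cells per second, or 20%, with a standard error of about 7 cells per second and a 95% confidence interval of roughly 5 to 35 cells per second.

We get the uncertainty by treating the two group means as independent and combining their standard errors in quadrature: √(5² + 5²) is 7.1. With nine mice per group we have 16 degrees of freedom, so we multiply by about 2.12 to obtain a margin of 15. For the percentage, we also allow for uncertainty in the healthy mean that serves as the denominator, which gives a standard error of about 6 percentage points and an interval of roughly 5% to 33%. The mouse is our unit of replication, however many vessels or cells we measure.

We might wonder whether marking cells by eye makes this result depend on who counts. At 15 kHz and 100 cells per second, we have about 150 scan lines from one cell to the next, and cells in single file appear as successive, well-sampled shapes. With poor images excluded, there is little room for judgement. To create our difference, the expert would have to miss about one cell in five in diabetic mice alone, while working from coded files that conceal the group. A general tendency to overcount or undercount would affect both groups: missing 5% of cells everywhere would shift the difference by only about one cell per second and leave the percentage unchanged. Occasional random slips are already included in the scatter between animals, and hence in our standard errors. We therefore have no reason to adjust the estimate or widen its interval for the observer.

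At the final visit, then, capillary flux is about one fifth lower in the diabetic mice, and the difference is larger than sampling variation would readily explain (t ≈ 2.8, p ≈ 0.01).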